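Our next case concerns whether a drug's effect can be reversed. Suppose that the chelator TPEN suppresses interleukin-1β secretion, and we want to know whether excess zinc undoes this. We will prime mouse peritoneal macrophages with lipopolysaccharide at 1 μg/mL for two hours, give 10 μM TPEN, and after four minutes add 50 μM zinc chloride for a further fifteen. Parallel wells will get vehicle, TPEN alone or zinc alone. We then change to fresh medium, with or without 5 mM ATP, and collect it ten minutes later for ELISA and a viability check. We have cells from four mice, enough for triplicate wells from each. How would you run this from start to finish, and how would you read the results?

Zinc could mimic rescue by trapping TPEN outside cells, but TPEN crosses membranes within seconds to a few minutes, so failed entry is unlikely. A separate issue is that rescued cells experience four minutes of unopposed chelation, against nineteen for TPEN alone. Extra wells challenged at four minutes will show whether suppression is already established. Zinc might also affect secretion or survival itself, although this brief exposure should be tolerated. The zinc-only comparison is fair, since TPEN leaves about 40 of the 50 μM unchelated.

Plate equal cell numbers, let them adhere, rinse, and prime for two hours. Add TPEN or vehicle, then zinc or vehicle four minutes later. After fifteen more minutes, change all wells identically into medium with or without pH-adjusted 5 mM ATP. This requires 24 wells per mouse, plus the four-minute TPEN and vehicle wells. Stagger additions, collect at ten minutes, spin out cells, and assay IL-1β and LDH, including a full-lysis reference. Average the triplicates and compare treatments within each mouse.

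Expect little release without ATP, strong release with ATP, suppression by TPEN, and substantial recovery with zinc. Recovery towards the zinc-only level, with that level near vehicle and no excess LDH, supports a zinc-sensitive chelation effect rather than irreversible toxicity. If the four-minute wells are already suppressed, zinc has reversed the block; otherwise, describe it as preventing the block from developing.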